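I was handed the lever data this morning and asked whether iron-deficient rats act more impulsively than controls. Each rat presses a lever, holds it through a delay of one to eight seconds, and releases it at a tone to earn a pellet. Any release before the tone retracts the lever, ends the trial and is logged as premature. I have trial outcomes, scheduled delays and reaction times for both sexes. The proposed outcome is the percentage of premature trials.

My first question is whether that percentage leaves out any broken holds. It would if a rat could leave its position, return and carry on, with an error recorded only when it reached a reward port. In those tasks, canceled responses can far outnumber completed ones, and I would recover them as a separate main outcome.

Here, though, the release is itself the response, and every early release ends the trial and gets counted. There are no release-and-return events to recover. The proposed measure fits, so I'll use it.

For each rat, I'll divide premature trials by trials started and multiply by 100, leaving out any correction trials. I'll plot that against scheduled delay and settle on short and long categories before looking at diet. Then I'll fit a binomial mixed model to the trial outcomes, with diet, delay, their interaction and sex, plus a random effect for rat.

I'll also look for unusually influential animals and compare completed trials and mean reaction times, since iron deficiency might affect stamina or motivation. Then I can report the diet effect with its confidence interval.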